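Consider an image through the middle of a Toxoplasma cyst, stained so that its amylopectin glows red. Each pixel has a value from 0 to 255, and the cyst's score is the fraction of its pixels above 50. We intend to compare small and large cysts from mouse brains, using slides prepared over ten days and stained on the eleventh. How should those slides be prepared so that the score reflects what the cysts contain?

Model periodic acid–Schiff brightness above background b as roughly kA, where A is amylopectin and k reflects preparation. A pixel counts when A > (50 − b)/k. Lowering k therefore preserves brightness rankings while shrinking scores.

Fixing and storing in −20 °C methanol lowers k. Alcohol might compensate by protecting A from dissolution, but these granules are insoluble anyway.

Hence choose the brighter preparation for every slide: 4% paraformaldehyde for 30 minutes, followed by phosphate-buffered saline at 4 °C until staining. Methanol's effect is unquantified and unexplained, though you can gauge it by preparing sister slides both ways.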